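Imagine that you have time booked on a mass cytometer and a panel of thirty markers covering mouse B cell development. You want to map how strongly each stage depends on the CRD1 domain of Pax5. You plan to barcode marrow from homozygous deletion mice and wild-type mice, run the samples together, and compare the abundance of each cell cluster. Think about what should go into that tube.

Put in marrow carrying the deletion over a null, beside homozygous, null/+ and wild-type samples. Whatever instrument you use, homozygous pro-B cells lacking CRD1 hold roughly two to three times the normal Pax5, so you have altered quantity along with structure. Over a null, the quantity is nearer normal and the defect is greater. Most likely the excess was compensating, though having just one copy could inflate the defect too. So give one channel to a retained part of Pax5, show both doses with their protein levels, and trust the changes they share.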